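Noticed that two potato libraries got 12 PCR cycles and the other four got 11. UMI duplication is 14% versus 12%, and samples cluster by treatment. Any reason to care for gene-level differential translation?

No, one extra cycle and a two-point difference in duplication are well within normal library variation. The extra cycle adds very little bias, UMI deduplication removes the additional copies, and clustering by treatment is reassuring. All six libraries can go into the analysis as they are.

The sensible route is to deduplicate on UMI plus mapping position, count footprints over the CDS, and give the unnormalized footprint and RNA-seq counts to DESeq2 with assay, treatment and their interaction in the design. The interaction is the test for differential translation, and an FDR of 0.05 is a reasonable cutoff. Size factors handle differences in depth. Cycle number doesn't need to be a covariate, since it would use up a degree of freedom for almost no gain.

Even if both 12-cycle libraries belong to the same treatment, a difference this small is unlikely to matter. If they needed the extra cycle because input was lower, the useful number is deduplicated CDS reads per library, and only a severalfold shortfall would noticeably cost power for weakly expressed genes. The usual low-count filter takes care of most of that.

The cycle numbers deserve a line in the methods, and nothing needs remaking. For the next batch, a small test PCR or qPCR makes it easy to choose one cycle number for the whole set.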